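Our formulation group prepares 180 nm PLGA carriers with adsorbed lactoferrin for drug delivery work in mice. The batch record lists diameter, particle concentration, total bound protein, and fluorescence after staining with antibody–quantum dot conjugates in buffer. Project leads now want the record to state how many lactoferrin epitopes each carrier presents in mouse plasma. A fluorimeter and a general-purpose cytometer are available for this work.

The customary assay stains washed carriers in buffer, which misses the effect of the surrounding plasma. In 50% plasma, fluorescence can fall to 5–20% of the buffer value and calibrated counts to 5–10%, with the coating still attached. Loosely associated proteins probably mask it. These ranges come from limited work on polystyrene and silica, so establish the PLGA value as follows.

1. Prepare buffer and 50% plasma. Deplete any free lactoferrin and measure what remains, since it competes for the probe. Depletion will not prevent masking.
2. Raise the carrier concentration until side scatter stands clear of the blank, trying 10¹¹/mL first. Many carriers must share the beam, because dilution towards single events buries them in noise.
3. Choose scatter thresholds using medium with probe alone. Lock carrier concentration, flow rate and detector settings, as changes would alter the summed signal.
4. Incubate a probe series in each medium for one hour at 37 °C with mixing. Acquire directly, because a wash removes the proteins whose effect you need to capture.
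5. Subtract background and fit mean fluorescence to F = Fmax·cʰ/(Kʰ + cʰ), where c is probe concentration, K gives half saturation and h is the Hill slope. Compare plateaus, since a single dose may not saturate both samples.
6. Read washed, labelled carriers on both instruments, with same-batch dot standards, to convert fluorescence into dots per carrier. At about one antibody per dot, the saturation value approximates accessible epitopes.
7. Expose carriers to plasma, wash, and stain in buffer. Restored signal demonstrates retention. If it stays low, look for exchange or additional adsorption on a gel.
8. Stain in buffer, wash, and read in plasma. Preserved signal rules out quenching and detection artefacts. When both controls pass and free target is negligible, plasma is obstructing binding.
9. Record both counts with their media. They are semi-quantitative averages and do not demonstrate receptor binding or uptake.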